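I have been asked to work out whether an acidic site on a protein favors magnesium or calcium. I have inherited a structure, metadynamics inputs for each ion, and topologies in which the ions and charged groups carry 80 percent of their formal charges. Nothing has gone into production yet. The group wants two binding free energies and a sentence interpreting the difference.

What would that difference mean? Calcium keeps more charge than magnesium beside oxygen, so reducing both equally could hand magnesium a false advantage of roughly 3 kJ/mol. Longer runs would not remove it.

I therefore need acetate simulations first, tuning each ion separately to experimental standard binding free energies. I'll try 0.85 for calcium and 0.80 for magnesium, with partners scaled to match and neutral boxes. Those are only starting guesses for my force field. Afterward I'll run the protein and credit it only with selectivity clearly beyond acetate's.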